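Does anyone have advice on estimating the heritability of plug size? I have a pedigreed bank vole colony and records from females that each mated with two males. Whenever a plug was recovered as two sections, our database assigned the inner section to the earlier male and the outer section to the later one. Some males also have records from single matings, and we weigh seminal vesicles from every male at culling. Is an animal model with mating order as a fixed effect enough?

Replace both males' values with missing entries for every two-section plug before fitting anything. Heritability depends on each measurement belonging to the right animal, and these may not. The inner section can combine the earlier male's remnant with some of the later male's plug, so the outer section may be incomplete even if the break was tidy.

A mating order term only adjusts for an average difference. It cannot recover the amount misassigned in each female, or whatever the earlier male lost. The sparse evidence on mixing offers no correction factor either.

Build the phenotype from your single-mating records, and add more by mating surviving males singly after at least seven days of rest. Next, use males with both measurements to check whether seminal vesicle mass predicts plug mass. If it does, analyse it as a proxy, making clear that this second estimate is the heritability of gland mass. Be cautious with intact double-mating plugs too, since some may be fused. In your methods, say how many cases you removed.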